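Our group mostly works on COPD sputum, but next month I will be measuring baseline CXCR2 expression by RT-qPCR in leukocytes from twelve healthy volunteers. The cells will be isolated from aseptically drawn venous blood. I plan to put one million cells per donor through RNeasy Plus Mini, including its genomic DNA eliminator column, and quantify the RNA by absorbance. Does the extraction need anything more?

Your plan is fine. The preparation that needs more is sputum, where bacterial DNA remains after the eliminator column, adds to the absorbance and escapes human-specific controls. For stable COPD sputum, vortexing with small ceramic beads in this kit's lysis buffer makes that DNA undetectable by endpoint PCR.

Your cells, however, come from healthy people's blood, collected aseptically. They have no comparable bacterial load, so there is nothing for that extra step to clear.

Remove the red cells, lyse the leukocytes in the recommended buffer volume, and homogenise as the manufacturer directs. Pass the lysate through the eliminator column, add ethanol to the flow-through, then bind, wash and elute the RNA. Check its concentration and integrity, and reverse transcribe equal amounts.

The DNA worth checking for here is the donors' own, which a no-RT reaction with your human primers will reveal. Include that and a no-template control, and normalise CXCR2 to stable reference genes. Go ahead with the standard protocol for all twelve donors, without adding beads.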